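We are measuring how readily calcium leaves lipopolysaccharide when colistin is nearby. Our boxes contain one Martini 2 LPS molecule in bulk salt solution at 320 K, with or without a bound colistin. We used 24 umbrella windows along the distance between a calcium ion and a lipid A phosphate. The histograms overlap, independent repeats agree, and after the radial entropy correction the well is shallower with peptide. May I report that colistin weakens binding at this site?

Yes, provided the difference exceeds its uncertainty. Align the curves at their long-distance plateaus, integrate exp(−F/RT) over the same bound region with the 4πr² volume factor, and compare the resulting binding constants across repeats.

I would hesitate over a packed Martini 2 LPS membrane, where calcium loss can freeze the sugars and trapped water, and colistin promotes that freezing. Your single molecule in bulk solution has no neighbors with which to form such a layer. Go ahead, stating that the result describes isolated LPS in this model.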